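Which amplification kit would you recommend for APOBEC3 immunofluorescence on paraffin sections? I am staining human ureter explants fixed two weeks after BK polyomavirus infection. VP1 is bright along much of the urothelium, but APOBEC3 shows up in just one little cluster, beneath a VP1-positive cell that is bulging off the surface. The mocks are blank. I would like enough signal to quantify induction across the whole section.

Your only positive cluster sits beneath a cell being extruded, and that is exactly where APOBEC3 is expected. It accompanies the late, cytopathic stage of infection, mostly in virus-negative cells surrounding the departing ones. The rest of your explant has probably not got there yet, however bright its VP1, and amplification cannot reveal protein that has not been induced.

Keep your staining protocol and take the next explants, with matched mocks, to about day 21. Verify that they contain nuclear inclusions, dissolving nuclei and extrusion sites with intact epithelium around them. Double-label several levels for VP1 and APOBEC3, alongside a positive control. Then count infected cells, adjacent antigen-negative cells and distant cells as separate groups, comparing each with mock. A whole-section average would dilute such a patchy response.

The three-week figure has only modest support, and donors differ, so let the morphology guide you. Go later next time if extrusion is still rare and the mocks look healthy, or earlier if little epithelium survives.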